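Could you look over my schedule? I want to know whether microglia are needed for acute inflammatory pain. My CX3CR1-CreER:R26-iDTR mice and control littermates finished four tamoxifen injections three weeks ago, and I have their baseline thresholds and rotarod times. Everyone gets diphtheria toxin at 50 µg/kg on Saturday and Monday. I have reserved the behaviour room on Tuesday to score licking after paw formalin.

Move the booking, including the formalin injection, to Thursday, three days after the final dose.

Your three-week gap spares monocytes and paw skin macrophages, but macrophages living in the dorsal root ganglia will still die alongside microglia. Both populations can promote pain, so less licking on Tuesday could reflect either loss. On Thursday, ganglion counts should be back at control levels while the cord still lacks most of its microglia.

Repeat the rotarod and baseline thresholds before injecting formalin. After scoring, collect cord, lumbar ganglia and paw skin from those same mice. Use Iba1 for the first two and F4/80 for skin, then divide each cell density by the control value. You want ganglia and skin near one, with cord far below. Do this even if only phase two falls, since removing macrophages can produce that pattern too.

Support for this timing is limited, so check it beforehand in spare animals, sampling before toxin and on days 2, 3 and 4. Remember that brain microglia disappear too, and that restored macrophage numbers do not guarantee restored function.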